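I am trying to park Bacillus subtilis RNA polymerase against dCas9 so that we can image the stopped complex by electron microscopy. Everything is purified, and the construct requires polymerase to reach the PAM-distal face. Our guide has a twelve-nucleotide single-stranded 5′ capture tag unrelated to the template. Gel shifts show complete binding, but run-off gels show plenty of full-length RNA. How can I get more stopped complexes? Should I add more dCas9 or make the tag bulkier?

Full-length RNA can come from fully occupied templates when polymerase evicts dCas9. Arriving from the PAM-distal side, it rezips the DNA bubble and displaces the guide from its 5′ end. An unpaired tag there makes passage easier, probably by helping the hybrid start separating. Higher starting occupancy will not prevent this, and you cannot count on a bulkier tag as an obstacle.

1. Move the capture tag off the guide's 5′ end, for example onto the DNA.
2. Make a guide with a six- or seven-nucleotide 5′ inverted repeat complementary to the PAM-distal end of the displaced strand, so that it can bridge the bubble.
3. Compare it with an unextended guide and your tagged guide. Keep chase time and any Gre factor constant, and confirm occupancy for each.
4. Quantify blocked and run-off RNA, including a PAM-proximal control that should show almost no passage.

With E. coli polymerase, expect bridging to cut read-through severalfold. Evidence for the tail effect is thin, and your polymerase may differ, so let this comparison decide before you prepare grids.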